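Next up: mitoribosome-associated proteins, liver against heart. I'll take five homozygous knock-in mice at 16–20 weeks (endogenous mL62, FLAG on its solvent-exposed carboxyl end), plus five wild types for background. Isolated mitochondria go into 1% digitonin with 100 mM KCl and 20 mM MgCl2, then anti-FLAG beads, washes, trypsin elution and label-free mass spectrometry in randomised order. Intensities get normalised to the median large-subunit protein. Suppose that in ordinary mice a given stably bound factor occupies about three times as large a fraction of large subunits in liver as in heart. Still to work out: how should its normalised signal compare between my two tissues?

The mice are homozygous, so every copy of mL62 carries FLAG, with no untagged protein to compensate if the tag disturbs large-subunit assembly. However, the tag is small and sits on an exposed end, and a serious mitoribosome defect would be hard to reconcile with mice reaching 16–20 weeks, given how heavily the heart depends on mitochondrial translation. Both tissues also carry the same allele. To distort the ratio, the tag would have to alter this factor's binding differently in liver and heart, and nothing here suggests that.

Digitonin with 100 mM KCl and 20 mM MgCl2 should preserve the particles and a stably bound factor. Dividing by the median large-subunit protein corrects for differences in mitoribosome content and capture yield, leaving a relative measure of factor per large subunit. The same peptides are compared across tissues, so their ionisation efficiencies largely cancel.

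The normalised signal should be about threefold higher in liver than in heart, a log2 difference of roughly 1.6, with some scatter among the five mice and little signal in wild-type pull-downs.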